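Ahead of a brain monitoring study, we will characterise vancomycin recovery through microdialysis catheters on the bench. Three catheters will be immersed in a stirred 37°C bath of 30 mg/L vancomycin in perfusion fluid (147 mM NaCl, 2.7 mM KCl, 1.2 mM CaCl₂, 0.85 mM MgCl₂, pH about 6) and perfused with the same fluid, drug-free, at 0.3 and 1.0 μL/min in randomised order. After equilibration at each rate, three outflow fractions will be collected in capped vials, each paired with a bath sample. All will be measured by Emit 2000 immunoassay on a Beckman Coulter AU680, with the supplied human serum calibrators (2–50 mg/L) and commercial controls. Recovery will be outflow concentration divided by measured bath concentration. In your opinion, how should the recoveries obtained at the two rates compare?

Let's walk the vancomycin from bath to analyser. It is soluble and adequately stable in these salts at pH 6 and 37°C. Tubing and vials could adsorb some, but it is hydrophilic, 30 mg/L is a generous concentration, and we equilibrate first. Paired bath samples cover any drift.

Next, we are reading protein-free fluid against serum calibrators, which could bias the assay. However, bath and outflow share a matrix, so proportional bias cancels. An offset or curvature could shift the percentages somewhat, but would not reverse their order.

Finally, we collect only 18 μL per hour at the slow rate, against 60 μL at the fast one. Evaporation would favour the smaller fractions, but capped vials should lose far too little to rival the flow effect. We just need to collect long enough to cover the analyser's dead volume.

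That leaves time at the membrane in charge, so we should see clearly higher recovery at 0.3 μL/min. Recovery follows approximately 1 − exp(−K/Q), where Q is flow and K is the membrane's permeability-area product. As a rough illustration, 30–50% at 1.0 μL/min corresponds to 70–90% at 0.3 μL/min. We expect around double, depending on the catheter, and less than the 3.3-fold flow ratio.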